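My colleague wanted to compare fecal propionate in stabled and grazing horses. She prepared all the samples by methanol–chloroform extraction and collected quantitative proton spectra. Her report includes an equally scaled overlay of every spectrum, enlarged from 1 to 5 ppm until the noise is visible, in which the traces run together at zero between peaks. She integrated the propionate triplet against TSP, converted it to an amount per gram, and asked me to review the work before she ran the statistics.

A hasty review would wrongly send these samples back for filtration or extra baseline subtraction just because they are fecal extracts. Those remedies matter when broad background lifts the spectra by different amounts and adds area to each integration window. Her magnified overlay shows flat, coincident baselines, so there is no such area to remove, and further subtraction could trim real signal.

She should keep her integrals and compare the groups as planned, with each horse as one observation. The values should be reported as propionate recovered by this extraction.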